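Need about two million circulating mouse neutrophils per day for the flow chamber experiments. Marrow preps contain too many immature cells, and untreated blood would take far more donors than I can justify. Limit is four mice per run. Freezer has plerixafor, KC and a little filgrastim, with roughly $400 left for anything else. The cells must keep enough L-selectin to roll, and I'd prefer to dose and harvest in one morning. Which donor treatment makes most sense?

Use plerixafor alone, 5 mg/kg subcutaneously, and collect by terminal cardiac puncture 60 to 90 minutes later. It raises neutrophils severalfold with little activation. At roughly 0.8 ml per mouse and 2 to 4 million neutrophils per ml, four donors should meet your target even if purification loses half.

KC works faster, but it can shed L-selectin and raise CD11b. Filgrastim is the better backup if yield falls short: give about 100 µg/kg subcutaneously two hours before the plerixafor, accepting some priming. Avoid multiday courses, which bring out immature cells.

Spend the money on negative magnetic selection reagents if you lack them, because handling is the bigger threat to L-selectin. Draw gently into EDTA, remove the needle before emptying the syringe, keep red cell lysis brief, and use endotoxin-free buffer without calcium or magnesium. Restore both just before perfusion, since selectin binding needs calcium, and use the cells within about two hours.

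On the first run, compare CD62L and CD11b on Ly6G-positive cells in untreated blood, mobilized blood and the final prep, adding CD101 to check maturity. That will show whether any loss comes from the drug or the isolation. Choose your largest suitable donors, too, as they give more blood.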